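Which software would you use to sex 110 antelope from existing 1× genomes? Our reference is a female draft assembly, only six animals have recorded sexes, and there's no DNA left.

I'd use SATC in R, which identifies sex-linked scaffolds and assigns sex from depth. A female reference works, and 1× is ample.

1. Map with BWA-MEM, remove duplicates and filter at MAPQ 30.
2. Run samtools idxstats on the filtered BAMs.
3. Run SATC on scaffolds of at least 100 kb. In theory, X/autosome ratios are 0.5 in males and 1.0 in females. A draft assembly may lower both, so place any cutoffs between the observed clusters, checking that the upper is roughly twice the lower.
4. Use your six recorded animals as an independent check, and inspect samples between the clusters for contamination.

If clustering is poor, align the draft to cattle with minimap2, then compare pooled depth over X-matching and autosomal scaffolds using mosdepth, excluding the pseudoautosomal region. That route is also better if nearly all the animals are one sex, because it does not depend on finding two clusters. In that case, calibrate the ratios against your recorded animals.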